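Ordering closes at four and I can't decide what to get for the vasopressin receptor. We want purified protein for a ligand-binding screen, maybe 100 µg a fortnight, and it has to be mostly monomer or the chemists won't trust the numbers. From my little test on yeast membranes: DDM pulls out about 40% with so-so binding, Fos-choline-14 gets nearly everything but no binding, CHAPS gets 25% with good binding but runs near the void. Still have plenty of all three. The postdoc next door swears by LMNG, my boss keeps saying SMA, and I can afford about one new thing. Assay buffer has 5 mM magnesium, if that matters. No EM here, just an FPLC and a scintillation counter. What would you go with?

Buy cholesteryl hemisuccinate (CHS) and mix two detergents you already have. Fos-choline-14 separates receptors, and a little CHAPS can preserve their binding. Keep Fos-choline at least equal to CHAPS by weight, since CHAPS-rich mixtures bring oligomers back. Skip SMA, which tends to precipitate at around 5 mM magnesium and doesn't guarantee monomers.

For the first prep, use 50 mM HEPES pH 7.4, 500 mM NaCl, CHS at a tenth of the detergent weight, and a low-affinity ligand you can wash out before screening:

1. Solubilise membranes at 2 mg/mL protein in 0.25% Fos-choline-14 and 0.1% CHAPS with protease inhibitors for five minutes at room temperature. Spin at 100,000 g for 45 minutes.
2. Run affinity and SEC in 0.1% of each.
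3. Measure specific binding across the fractions, diluted into 0.1% CHAPS with 0.01% CHS. Pool monomers by binding per mg, remembering that the micelle makes a monomer look much larger.

This may not carry over to your receptor, and perhaps only a tenth of the monomers will bind, so check Bmax. Run a small extraction in 1% DDM with 0.2% CHS alongside, which may well fix your so-so binding, and compare again after 48 hours in the fridge. If DDM gives active monomers, use that.

If neither works, buy LMNG next, which often preserves GPCR binding better than DDM. Solubilise in 1% for two hours at 4°C, then use 0.01% for affinity and 0.003% for SEC, all at 10:1 with CHS.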